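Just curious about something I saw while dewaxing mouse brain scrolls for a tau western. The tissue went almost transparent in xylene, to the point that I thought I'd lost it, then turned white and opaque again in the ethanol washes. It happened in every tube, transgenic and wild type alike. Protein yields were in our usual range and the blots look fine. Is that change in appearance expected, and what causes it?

Yes, that's completely expected. You were watching tissue clearing, the same effect that gives xylene its name as a clearing agent in histology.

Tissue looks opaque because light scatters wherever the refractive index changes, such as between protein and the liquid around it. Xylene has an index of about 1.50, close to that of fixed, dehydrated tissue, so once it replaces the wax, light passes almost straight through. Ethanol is about 1.36, so the mismatch returns and the tissue looks white again. The change is optical and has nothing to do with tau, which is why both genotypes did it.

With normal yields and good blots, there's nothing to alter. The only real risk is aspirating the tissue while it's nearly invisible, so spin with the tube hinges facing outward, pipette from the opposite side and leave a little xylene behind for the ethanol washes to remove.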